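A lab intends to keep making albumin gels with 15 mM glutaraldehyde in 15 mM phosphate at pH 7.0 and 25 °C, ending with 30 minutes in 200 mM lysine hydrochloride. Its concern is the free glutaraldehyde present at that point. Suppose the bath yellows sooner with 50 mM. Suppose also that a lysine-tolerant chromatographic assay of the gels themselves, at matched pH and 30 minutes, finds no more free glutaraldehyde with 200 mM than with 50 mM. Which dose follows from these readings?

Begin with what produces each signal. Absorbance at 437 nm comes from a yellow-brown product of lysine and glutaraldehyde. Dividing the baseline-corrected reading by the day-old value common to high doses gives a fraction, F, of the final color. Taking 1 − F as the aldehyde remaining requires both that final color means full conversion and that color keeps pace with capture.

Next consider the dose. Each added mole of lysine hydrochloride carries a mole of chloride, and the salt slows coloring. In protein-free solution under these conditions, F therefore rises fastest near 50 mM, with 200 mM behind even 20 mM. When timing matters and color is the only evidence, that is grounds for choosing 50 mM.

Here, however, free glutaraldehyde is measured directly, in the real gels and at the real stopping time. Define D as the amount left with 200 mM minus the amount left with 50 mM. The excess hurts if D is positive, and on these readings it is not. There is no need to infer from 1 − F a quantity already in hand, so slower yellowing gives no reason to change. The lab should keep its 200 mM quench.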